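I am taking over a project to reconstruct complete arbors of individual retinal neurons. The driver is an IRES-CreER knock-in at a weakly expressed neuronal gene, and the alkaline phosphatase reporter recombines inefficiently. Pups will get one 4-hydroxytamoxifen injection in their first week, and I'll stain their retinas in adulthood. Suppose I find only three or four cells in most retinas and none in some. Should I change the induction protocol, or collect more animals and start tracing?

Three or four cells is the sort of yield I should expect. A weak driver makes little CreER, and an inefficient reporter seldom recombines, so together they label very sparsely. For reconstruction, that is useful.

Nearly empty retinas would mean something else in mice with rtTA and Tet-responsive CreER at Rosa26. Those animals need doxycycline early in embryogenesis, and a start after about E5 gives few or no ganglion cells even with a large dose of 4-hydroxytamoxifen (4HT). There I would look up the start date before touching anything else. My CreER, however, is transcribed with the host gene. It has no Tet control and therefore no doxycycline window, so the ordinary workflow applies.

First, I'll genotype for driver and reporter, so that a missing allele isn't mistaken for low efficiency.

Second, I'll keep the injection age, 4HT preparation and dose consistent, and note any injection that leaks. Some littermates will get vehicle alone to show whether cells recombine without the drug.

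Third, I'll stain a known positive sample alongside each batch. If it develops properly, an occasional empty retina is unsurprising at such a low average count.

Fourth, I'll count cells with a clear soma and processes, then record how many arbors are complete and free of overlap. Faint staining in axon bundles won't count as a labeled cell.

Fifth, I'll divide the number of reconstructions we need by the mean number of usable arbors per retina, including the empty retinas in that mean. That gives the number to collect.

Only if that number is impractical will I adjust the 4HT dose or injection age, or try a more sensitive reporter. A new reporter would need fresh calibration, since it might crowd the arbors together.

With a few clean cells in most retinas, I'll keep the protocol, collect the animals and start tracing.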